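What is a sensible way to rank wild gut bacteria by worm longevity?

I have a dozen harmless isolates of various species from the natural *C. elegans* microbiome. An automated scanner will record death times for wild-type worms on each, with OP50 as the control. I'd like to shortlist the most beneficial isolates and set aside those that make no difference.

Best answer: Don't discard isolates on logrank alone. In fertile wild-type worms at 25°C, it can miss gains of about 15% from certain *E. coli* foods, because mainly early deaths change. Your species may behave differently, so first plot survival for 70–80 worms per food, run concurrently. Where an early gap largely disappears or reverses by 75% mortality, prespecify the generalized Wilcoxon test, which emphasizes early deaths, for new runs. Elsewhere, retain logrank. Report both, rank by mean lifespan gain, and set aside only isolates whose confidence intervals, after replication, exclude a useful benefit.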